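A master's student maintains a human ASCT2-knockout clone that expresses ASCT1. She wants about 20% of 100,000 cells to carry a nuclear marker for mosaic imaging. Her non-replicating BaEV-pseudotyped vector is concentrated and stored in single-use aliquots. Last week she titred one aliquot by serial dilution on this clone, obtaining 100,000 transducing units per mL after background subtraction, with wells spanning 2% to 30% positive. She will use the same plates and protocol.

Question 1. What would most people try first?

They would convert the desired positive fraction f into a multiplicity of infection, using MOI = −ln(1 − f). For 20%, this gives about 0.22. The volume is cells × MOI/titre, so 100,000 × 0.22/100,000 gives 0.22 mL.

Question 2. When does that calculation fail, and does it fail here?

It fails when a BaEV titre measured on cells with ASCT2 is applied to cells that have only human ASCT1. Entry through ASCT1 can be around a thousandfold poorer, far beyond any ordinary safety margin. Her titre, however, was measured on the very clone she will label. It already includes that clone's entry efficiency, and her goal lies within the range she tested. The calculation holds.

Question 3. What should she do next?

She should thaw a fresh aliquot, add 0.22 mL under the titration conditions and check the labelled fraction when she images. She needs no further pilot or different envelope. Applying an extra receptor correction would count the same loss twice and waste vector.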